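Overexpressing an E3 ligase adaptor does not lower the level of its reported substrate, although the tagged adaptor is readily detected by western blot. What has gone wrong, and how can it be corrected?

Most likely, the adaptor isn't forming more active ligase. It needs a cullin and other partners, and excess adaptor can hold substrate in incomplete complexes. Titrate the plasmid over a 30-fold range, keeping total DNA constant, or use an inducible promoter.

If that doesn't help, consider these causes in order:

- The tag may block binding or localization. Move it to the other end or use untagged protein.
- The substrate may need a signal, often phosphorylation, to be recognized. Reproduce the reported stimulus and cell type, and check that your isoform contains the degron.
- Too few cells may be transfected. At 30% efficiency, even complete degradation leaves 70% of the band, so sort or select them.
- Turnover may already be maximal, or increased synthesis may hide it. Measure half-life with cycloheximide and check the mRNA.

To separate these quickly, check transfection with GFP and immunoprecipitate the adaptor after four hours of 1 µM MLN4924, which stalls cullin ligases. Missing cullin suggests an assembly or tag problem, while missing substrate suggests failed recognition. Include a binding-defective adaptor as a control.

The best fallback is to deplete the endogenous adaptor. If that doesn't stabilize the substrate either, another ligase may dominate in your cells, or the ubiquitination may be nondegradative. If only one cell line is unresponsive, check its degron and cullin for mutations, since a cullin variant may weaken substrate capture even when the complex assembles normally.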